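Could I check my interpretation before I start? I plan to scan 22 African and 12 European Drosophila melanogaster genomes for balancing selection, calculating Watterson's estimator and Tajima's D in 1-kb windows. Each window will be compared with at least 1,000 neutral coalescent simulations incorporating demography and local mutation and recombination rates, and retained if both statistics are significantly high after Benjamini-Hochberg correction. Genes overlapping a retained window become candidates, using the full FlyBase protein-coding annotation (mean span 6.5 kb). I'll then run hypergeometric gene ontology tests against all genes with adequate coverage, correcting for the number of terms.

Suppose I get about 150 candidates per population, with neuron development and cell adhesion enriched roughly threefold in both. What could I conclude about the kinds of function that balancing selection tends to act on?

A fly experiences selection through the effects of its alleles on survival and reproduction, and the resulting sequence pattern is unchanged by collection or handling. What reaches the ontology test, however, is whether a gene overlaps any significant window, and genes have very unequal opportunities to do so.

An average 6.5 kb gene overlaps seven or eight windows, whereas a 50 kb gene overlaps about fifty. Neuronal development and adhesion genes in Drosophila are often unusually long, with large introns, and some exceed 100 kb. The hypergeometric test nevertheless treats every covered gene as equally likely to be chosen. When hits are rare, the chance of being chosen rises roughly with length, so a category averaging about 20 kb would show threefold enrichment from randomly placed hits. That is entirely plausible for these categories, making the bias large enough to explain the whole result.

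The neutral simulations and multiple-testing corrections do not remove it, since even true targets scattered without regard to function would fall disproportionately in long genes. Agreement between Africa and Europe offers little reassurance because both have the same gene lengths and share much ancestral variation.

Separately, 1,000 simulations resolve probabilities only to about 0.001. Across roughly 100,000 windows, a 5% false discovery rate would require about 2,000 windows at that floor, so a short candidate list needs many more simulations.

No functional preference could be concluded from this result, and gene length is its likeliest explanation. The enrichment should be retested by repeatedly relocating the significant windows among callable positions, preserving their clustering and matching chromosome and recombination rate, then assigning genes exactly as before. Both categories will probably lose most or all of their enrichment. Only an excess over that null would suggest a functional preference, although individual windows may remain good candidates.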